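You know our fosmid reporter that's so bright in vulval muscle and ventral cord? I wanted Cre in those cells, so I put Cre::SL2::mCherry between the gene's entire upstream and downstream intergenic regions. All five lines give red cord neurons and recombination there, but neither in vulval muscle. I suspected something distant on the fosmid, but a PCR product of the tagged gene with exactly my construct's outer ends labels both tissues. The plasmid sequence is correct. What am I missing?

You're most likely missing a vulval muscle enhancer in an intron. The fosmid and PCR product both retain the gene body, which you replaced with Cre. An internal promoter could also explain it.

1. If the PCR product wasn't gel purified, rule out fosmid carryover by reinjecting clean product.
2. Coinject all the native introns as short, purified PCR products, 2 to 6 ng/µl each, with your construct, preferably linear. Injected DNA joins into one array, so this may restore expression without recloning. Check vulval muscle in several lines.
3. If that fails, test the introns, largest and most conserved first, upstream of a minimal pes-10 promoter driving GFP. Add any that lights vulval muscle to your construct.
4. Check RNA-seq and SL1 sites for an alternative first exon, whose promoter you could use.

If you just want the driver, skip the mapping and insert SL2::Cre after the stop codon in the working genomic fragment, or at the endogenous locus by CRISPR to avoid overexpression. Recheck specificity, since Cre also records transient early expression.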